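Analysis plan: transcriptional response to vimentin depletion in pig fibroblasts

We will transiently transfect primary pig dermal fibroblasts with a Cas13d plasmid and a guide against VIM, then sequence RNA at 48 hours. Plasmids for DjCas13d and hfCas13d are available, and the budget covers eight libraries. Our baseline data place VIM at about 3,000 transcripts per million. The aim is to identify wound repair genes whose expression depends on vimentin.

At 3,000 transcripts per million, VIM is well within the top 5% of transcripts, and that decides the enzyme. Target binding activates Cas13d to cut bystander RNAs, so an abundant target activates more enzyme. DjCas13d can then shift hundreds of genes while rRNA looks intact. Non-targeting guides leave it inactive and cannot correct for this.

1. We will use hfCas13d, which usually gives similar knockdown with far fewer changes. If depletion is inadequate, we will try other guides first.
2. Published experience is mixed, and this preference rests on a few targets in human and mouse lines. We will therefore check both enzymes with a co-expressed, untargeted fluorescent reporter. At 24 to 48 hours, we will divide targeting-guide signal by non-targeting-guide signal for each enzyme. Ratios reproducibly below one suggest bystander cleavage, although normal ratios do not prove specificity.
3. All libraries will use hfCas13d, with four targeting and four non-targeting samples.
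4. We will check whether reporter or Cas13d transcripts fell in targeted samples and confirm key hits by siRNA.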